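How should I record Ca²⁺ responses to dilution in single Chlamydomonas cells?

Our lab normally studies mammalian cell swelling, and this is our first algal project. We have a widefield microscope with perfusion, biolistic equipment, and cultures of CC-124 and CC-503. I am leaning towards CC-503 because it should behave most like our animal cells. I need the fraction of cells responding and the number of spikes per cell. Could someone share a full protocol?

Use CC-124, because it has a wall. Wall-deficient strains such as CC-503 look as though they should feel more membrane stretch, yet they can fail to spike on dilution altogether. With salt the ranking can reverse, so sensitivity to one stress does not predict sensitivity to the other. The evidence is limited and the cause unknown, so if you try CC-503, image CC-124 beside it.

1. Load Oregon Green BAPTA dextran and Texas Red dextran biolistically. Rest the cells for two hours and choose motile ones.
2. Perfuse attached cells at 3 ml/min with 5 mM HEPES (pH 7.4), 1 mM KCl and about 300 µM free Ca²⁺. Avoid 10 mM Ca²⁺, which provokes spontaneous spikes.
3. Change quickly to deionized water with 50 µM CaCl₂. Merely halving the buffer strength is insufficient. For constant Ca²⁺ and pH, acclimate cells for an hour in buffer plus 100 mM sucrose, then change to tenfold-diluted, sucrose-free buffer with both matched.
4. Acquire 3-5 frames per second. Measure flagella separately, as they spike independently.
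5. Compute the green/red ratio R, apply Savitzky-Golay smoothing (window 5, order 2), and fit the baseline R₀ by asymmetric least squares.
6. Score an event when R/R₀ exceeds 1.03 for at least two consecutive frames, and check unstimulated traces for false positives. Typical spikes are only about 6%, so a 10% cutoff loses most. Reassess this for other indicators.

Expect half or more of walled cells to respond, starting after roughly 15 seconds, with about four spatially uniform, two-second spikes in the first minute. Removing external Ca²⁺ with EGTA or adding 10 µM ruthenium red should largely abolish them.

If CC-503 stays flat, test its dye with 120 mM NaCl. Remember that no responders among n cells still allows a true fraction up to roughly 3/n at 95% confidence.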